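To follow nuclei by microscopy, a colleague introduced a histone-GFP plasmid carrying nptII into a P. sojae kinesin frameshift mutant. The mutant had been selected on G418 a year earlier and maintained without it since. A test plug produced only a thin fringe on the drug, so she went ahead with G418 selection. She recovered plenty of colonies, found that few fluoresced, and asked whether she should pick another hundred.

More picking is poor value, because that fringe suggests incompletely silenced nptII, and many colonies are probably untransformed. She should subculture without drug or choose a sibling line, then require no growth on 50 μg/ml G418 and no nptII transcript by RT-PCR, using actin and resistant-line controls. Protoplasts given no plasmid must regenerate well without G418 and never with it. She can then repeat the same selection, since incoming nptII works even though the silent DNA remains. Experience with such reuse is narrow, so each recipient needs these checks.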